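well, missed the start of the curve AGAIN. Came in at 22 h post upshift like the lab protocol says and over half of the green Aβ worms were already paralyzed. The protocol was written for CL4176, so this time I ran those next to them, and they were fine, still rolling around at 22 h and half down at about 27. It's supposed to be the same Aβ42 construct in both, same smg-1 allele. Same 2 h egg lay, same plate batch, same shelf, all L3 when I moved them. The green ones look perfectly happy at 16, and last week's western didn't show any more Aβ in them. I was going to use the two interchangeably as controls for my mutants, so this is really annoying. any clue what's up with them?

My best bet is the marker. CL4176 carries rol-6, while your green worms presumably have gut GFP in its place. Although rollers already move abnormally, they tend to paralyze later than gut GFP strains with the same Aβ construct, so a CL4176 schedule starts too late. The reason is unclear, but rolling may change muscle use or how paralysis is recognized. With a similar western and healthy worms at 16°C, there's probably nothing wrong with the green strain, and it just needs its own schedule.

Next time, upshift in the evening so that you can start scoring at 12 hours, then check every hour or two until they're all down. An 8 pm shift gives you an 8 am start. Shift a second, equally staged set the next morning if you need to cover the late hours in daylight. Once you know the onset, start routine scoring two hours ahead of it, and use one rule throughout, such as no body movement after prodding, even if the head still moves.

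The other real possibility is the integrated array or genetic background. Separately made strains have different insertion sites and copy numbers, and a single western could miss Aβ rising earlier. Blotting both at about 12, 16 and 20 hours would show that. To test the marker directly, cross rol-6(su1006) into the green strain, keeping smg-1 homozygous, and see whether the rollers go down later than their non-rolling relatives. If neither explains it, try a fresh thaw or outcross, though you don't need any of these tests to carry on.

Either way, don't use the two interchangeably. A rolling mutant could look falsely protected beside a green control, and a CL4176 control could hide real protection in a green mutant. Don't just subtract the gap, since its size may vary between strains. Compare each mutant with the Aβ parent it was crossed to, with the same marker and in the same run. If you haven't done the crosses yet, pick one for everything: CL4176 fits your existing protocol, while the green strain is better if your mutants affect body shape or cuticle and might interact with rol-6.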